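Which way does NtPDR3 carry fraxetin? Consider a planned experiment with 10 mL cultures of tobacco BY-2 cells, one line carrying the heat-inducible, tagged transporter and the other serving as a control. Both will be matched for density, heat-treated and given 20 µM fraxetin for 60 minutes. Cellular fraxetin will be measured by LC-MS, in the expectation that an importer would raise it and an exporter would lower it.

Begin with conservation of material. Each culture receives A = 200 nmol. At harvest, every molecule is free in the cells (P), conjugated in the cells (G), present in either form in the medium (M), or unaccounted for (L):

A = P + G + M + L.

The cells have retained C = P + G. Writing Δ for expressing minus control gives

ΔP = ΔC − ΔG.

Thus ΔP tracks ΔC when G barely changes. Here, however, controls glycosylate over half the compound within the hour, and exporting cells hold about a fifth as much glycoside. ΔG is large and negative, so ΔP can be positive while ΔC is negative. The free pool can indeed rise in this system, falsely indicating import. The algebra allows that rise without identifying its cause, which is unknown.

We therefore need the other terms. Locate conjugates by comparing fed with unfed cells, looking for an extra 162.053 Da per hexose. Filter the cultures, freeze both fractions at once and extract the cells in acidified methanol. Quantify parent and conjugates in each fraction, calibrating glycosides against fraxin.

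Because A is fixed,

ΔC = −ΔM − ΔL.

Equal recovery, (C + M)/A, means that ΔL is zero. A fall in retention, C/(C + M), then means that material missing from the cells is in the medium.

The final step, from redistribution to export, assumes that the shift is not simply due to weaker trapping by conjugation. Try probing that assumption by comparing conjugating and hydrolysing activities in lysates. Equal activities support export without proving it, as lysis destroys compartments. Unequal ones call for an inactive-transporter control or vesicle assay. Reduced secretion from silenced, iron-deficient plants would supply independent support.

Base the assignment on C/(C + M), and take a decrease as likely export even when P rises.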